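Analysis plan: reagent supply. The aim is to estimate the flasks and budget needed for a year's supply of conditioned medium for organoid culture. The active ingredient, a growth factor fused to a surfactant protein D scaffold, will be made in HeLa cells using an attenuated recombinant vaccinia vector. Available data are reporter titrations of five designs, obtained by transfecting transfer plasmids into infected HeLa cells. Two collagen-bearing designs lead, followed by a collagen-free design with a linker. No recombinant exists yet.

Build the collagen-free linker design alongside the leading design, and base the budget on what those recombinants secrete. Scaling up the screening values could commit us to the wrong construct and far too few flasks. Collagen-bearing fusions can excel from plasmids yet express poorly after genomic insertion, despite unchanged cassettes and cells.

Sequence-verified, titred stocks will be compared in independent HeLa infections with a common multiplicity, culture volume and harvest time. Activity, A, will be the dilution factor giving a fixed, unsaturated reporter signal, set at the level needed for organoid culture. Retained screening samples will share the plates, and a reducing immunoblot against a common epitope will show whether weak activity reflects low yield.

We will select the design with reproducibly higher A, provided it replicates like the empty vector. Supply will then be calculated as follows:

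Flasks = annual volume of working medium / (A × harvest volume per flask).

Evidence for the reversal is limited to one fusion partner in Copenhagen vaccinia. No correction factor can therefore replace these measurements, and earlier costings will remain provisional.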